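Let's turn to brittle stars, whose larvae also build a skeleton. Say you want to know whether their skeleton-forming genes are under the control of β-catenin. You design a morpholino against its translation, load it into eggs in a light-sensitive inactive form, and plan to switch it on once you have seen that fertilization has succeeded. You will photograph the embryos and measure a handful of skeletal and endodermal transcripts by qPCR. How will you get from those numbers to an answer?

You might say that whatever drops needs β-catenin and whatever stays does not. With proper controls, the first half is fine. The second half can fail badly.

We know this from the sea urchin *Paracentrotus lividus*. Release the morpholino there twenty minutes after fertilization, and skeletogenic transcripts stay close to normal. Block before fertilization, and they are gone. And you cannot count on the microscope to warn you, because most embryos are animalized in both cases. Perhaps a little early protein is enough, or perhaps the later block is sluggish or partial. We don't know which. Nor is it established that brittle stars do the same, so you build the comparison into your experiment.

First, and this is the step to remember, inject plain morpholino into unfertilized eggs. Raise them beside your light-activated embryos and your controls.

Second, check the light-controlled reagent. Releasing it before fertilization should match the plain morpholino and shut off a reporter carrying its target site. Keep some uninjected embryos that get the light, and some injected ones that don't.

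Third, follow a skeletogenic marker and an endoderm marker. In the urchin these are *tbr* and *foxA*, and you should confirm what marks those tissues in your animal. You want both, because urchin *foxA* disappears even with release at four hours. Its loss tells you that the reagent worked, without telling you how soon.

Fourth, do in situs. An almost normal qPCR value can conceal expression in fewer, scattered cells.

Fifth, take two stages, to separate turning a gene on from keeping it on. Ten and fifteen hours suit the urchin at eighteen degrees, but you must work out your own times.

Now make the call. If the early block removes the gene's expression, it is dependent. If level and pattern survive an early block that removes both markers, call it independent. If all you have is an unchanged number from the later block, leave the gene unclassified and go inject unfertilized eggs.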